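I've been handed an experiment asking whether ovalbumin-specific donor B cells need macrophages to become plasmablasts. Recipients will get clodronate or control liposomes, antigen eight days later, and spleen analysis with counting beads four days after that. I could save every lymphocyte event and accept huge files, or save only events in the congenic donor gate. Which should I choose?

I'm reading a cell's function from what vanishes under a drug. If the drug changes something else that sets my tally, I'll book both changes to that cell. I remember this from autophagy: spots that build up under a breakdown inhibitor are scored as recycling, yet long exposure can shift their number in mutants that can't recycle, possibly through side effects.

Here the something else would be B cell abundance. Clodronate can deplete the whole splenic pool, and eight days' wait is no guarantee. With only donor events, I could call that a differentiation defect. Its cause is unknown and labs don't agree, so I need my own check.

I'll save everything and plot total B cells first, CD19-dim plasmablasts included. If they're down, I'll report that separately and compare donor plasmablasts per hundred B cells in each spleen. I'll also add unimmunized recipients to both arms. Similar donor frequencies there would back my denominator, while similar donor numbers would send me back to absolute counts.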